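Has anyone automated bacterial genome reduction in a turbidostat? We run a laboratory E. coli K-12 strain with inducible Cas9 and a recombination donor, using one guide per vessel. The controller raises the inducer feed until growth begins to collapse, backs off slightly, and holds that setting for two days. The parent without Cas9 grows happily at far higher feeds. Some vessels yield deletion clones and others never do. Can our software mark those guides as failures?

Your controller uses growth rate to set the Cas9 dose. It therefore finds what cells can endure indefinitely, although editing only requires them to live through a short exposure. Weaker guides may need more Cas9 than that feedback loop will ever permit.

Add a batch retest before assigning a failure. Start with uninduced cells in fresh medium, suspend feedback and dilution, and add inducer to roughly fivefold the level that stops growth, provided the parent tolerates it. Withhold any antibiotic whose marker the edit eliminates. End the exposure by the clock after one normal generation, since turbidity may stall. Then wash and recover the cells on agar without inducer.

This is not a validated setting for your rig. Devote vessels to a few pulse strengths, your present program and no inducer, then choose the highest confirmed deletion frequency with enough survivors. Picking 300 colonies gives about a 95% chance of catching a 1% event. If your promoter is already fully on, or recombination is the bottleneck, extra inducer will not help.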